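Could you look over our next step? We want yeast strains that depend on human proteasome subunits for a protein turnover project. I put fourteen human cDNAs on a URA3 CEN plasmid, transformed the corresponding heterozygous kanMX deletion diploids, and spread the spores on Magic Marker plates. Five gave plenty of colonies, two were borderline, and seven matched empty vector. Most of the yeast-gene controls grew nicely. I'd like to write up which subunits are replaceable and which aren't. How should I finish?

Your main remaining job is to dissect tetrads for the seven negatives and both borderline constructs. Selection plates can overlook something like one real rescue in three, and they sometimes miss yeast's own gene. Include the subunits whose controls grew nicely. Those controls show that you can see vigorous rescue, but a human subunit that barely works could be lost among background colonies.

First, confirm that colonies from your five positives need the plasmid by checking that they fail on 5-FOA. You can then accept them.

Next, sporulate the other nine with their empty-vector and yeast-gene controls. Your present diploids will do. Dissect twenty tetrads apiece onto YPD and keep the plates for about a week.

Count everything that grows, even pinpoints. Empty vector should never exceed two survivors per tetrad, whereas a working subunit will give some tetrads with three or four. Don't hold out for four, because the plasmid won't get into every spore.

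Then replica-plate to G418, uracil dropout, and 5-FOA. A rescued spore grows on the first two and fails on the third. Also tally the G418-sensitive spores that grow without uracil, since they estimate how many deletion spores got a plasmid. Keep dissecting until you have about fifteen.

Write "complements" wherever rescued spores turn up repeatedly, and add "partial" if they consistently make smaller colonies than spores rescued by the yeast gene. Write "does not complement" only if you reach that tally without any and the yeast gene rescues. Even then, the obstacle might be expression, localization, or codon usage. Leave a subunit unresolved if its yeast control fails in tetrads or deletion spores survive with empty vector. Give plating and dissection their own columns.

My one-in-three figure is loosely supported, and other labs' experience varies, so see how often your own calls change. I'd also dissect a couple of your positives, as little is known about how often those mislead.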